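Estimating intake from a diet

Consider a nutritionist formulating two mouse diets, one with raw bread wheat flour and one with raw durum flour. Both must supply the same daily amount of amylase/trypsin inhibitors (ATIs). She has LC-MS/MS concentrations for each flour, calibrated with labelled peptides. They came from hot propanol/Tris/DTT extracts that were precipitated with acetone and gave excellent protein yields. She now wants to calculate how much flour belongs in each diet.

The flour required equals the intended ATI intake divided by the ATI concentration, so any extraction loss becomes a dosing error. Her concentrations are probably low. ATIs are salt-soluble and form only a few percent of flour protein, allowing substantial losses to hide behind a good overall yield.

Compared with mild bicarbonate extraction, her procedure tends to miss part of the 0.19, 0.53 and WASI without improving recovery of CM types. Durum has little or no 0.19, so the flours may be underestimated unequally. Apparently matched diets could then deliver more ATI from bread wheat. Labelled peptides cannot account for protein lost during preparation, and no general correction factor is established.

She should remeasure, extracting 50 mg portions twice in 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8, room temperature, 30 minutes each). The pooled liquid is dried, redissolved, spiked with standards, reduced, alkylated and digested. For each inhibitor, mg/g equals whole-extract nanomoles times kDa divided by milligrams of flour. Their sum sets the recipe.

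Bicarbonate may itself leave some ATI behind, and not all laboratories find it superior. She should therefore test both flours by both routes in replicate before mixing feed.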